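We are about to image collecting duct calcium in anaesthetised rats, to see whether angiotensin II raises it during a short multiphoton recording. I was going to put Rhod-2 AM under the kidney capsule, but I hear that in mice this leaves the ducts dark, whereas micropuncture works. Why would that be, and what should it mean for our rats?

Subcapsular dye probably never reaches the duct cells, and inhibiting transport with sulfinpyrazone doesn't rescue labelling. However, micropuncture also swaps a bolus for a slow infusion, so longer or greater exposure could explain its advantage.

That experience comes from mice, so check it in your rats. Start by micropuncturing with 10 µM dye at 5–10 nl/min for 15–20 minutes, and confirm that duct cells are labelled. Record through a vehicle injection too, since some mouse cells peak about threefold spontaneously. Once labelling is adequate, judge angiotensin II against vehicle and a baseline matching your response window.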